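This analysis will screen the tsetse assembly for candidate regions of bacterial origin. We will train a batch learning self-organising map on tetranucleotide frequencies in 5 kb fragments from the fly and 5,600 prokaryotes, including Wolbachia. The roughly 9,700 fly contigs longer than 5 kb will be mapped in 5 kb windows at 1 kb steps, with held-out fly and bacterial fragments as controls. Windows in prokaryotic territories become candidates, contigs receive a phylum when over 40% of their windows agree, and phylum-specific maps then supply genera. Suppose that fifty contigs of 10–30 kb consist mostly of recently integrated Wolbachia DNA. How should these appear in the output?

The map groups fragments by their tetranucleotide frequencies, which are fairly consistent within a genome and differ between genomes. A window is placed according to its own composition, regardless of which chromosome now carries it. Transferred DNA drifts towards the host's composition only as mutations accumulate, so a recent insertion will retain essentially the signature of its donor.

Both tsetse and Wolbachia are AT-rich, at roughly 35% GC, which raises the question of whether their windows could be confused. For that to hide these contigs, the two genomes would also have to share their preferences among four-base words. Similar GC content does not imply this, and each window supplies about 5,000 words, generally enough to separate organisms this distant. Both genomes are also in the training set, and the held-out fragments will show the error rate. Occasional misplaced windows should not change the assignment of a mostly bacterial contig.

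A 10 kb contig yields six windows, of which three must agree, while a 30 kb contig yields 26, of which eleven must agree. Windows in fly flanks should map to fly territory, and those spanning junctions may go either way. Because Wolbachia DNA makes up most of each contig, the 40% threshold should usually be exceeded comfortably.

We therefore expect all or nearly all fifty contigs to appear as candidates, each with a run of consecutive windows in prokaryotic territory. They should be assigned to Proteobacteria (Pseudomonadota), and the phylum-specific map should place them predominantly in Wolbachia, perhaps with a few windows scattered among related genera. We will report them as candidate Wolbachia-derived regions, giving the coordinates and the fraction of supporting windows for each.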